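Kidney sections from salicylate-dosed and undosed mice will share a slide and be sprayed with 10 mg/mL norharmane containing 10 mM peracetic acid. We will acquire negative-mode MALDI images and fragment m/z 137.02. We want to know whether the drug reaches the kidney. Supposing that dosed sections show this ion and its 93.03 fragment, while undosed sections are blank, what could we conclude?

The draft uses an enhancer at one generous level, with no gentler comparison. Treatments pushed past their best setting give back less, as when crowding motor-driven actin filaments yields fewer rotating rings, probably by stabilising straight streams.

That may well happen here. Peracetic acid helps salicylate only near 5 mM, and 10 mM gives less signal than plain matrix, probably in part because the crystals become coarse. An empty image would therefore be ambiguous. However, lost sensitivity cannot create an identified ion in dosed tissue alone. The supposed result would show that salicylate reaches the kidney, and the protocol can stand.

1. Spray both sets of sections as drafted.
2. Confirm the fragment and the blank control.
3. If both hold, report salicylate as present.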